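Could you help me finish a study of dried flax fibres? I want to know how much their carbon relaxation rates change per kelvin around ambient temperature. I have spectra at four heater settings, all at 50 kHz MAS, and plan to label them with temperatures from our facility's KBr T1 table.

First, spin sealed neat methanol at your four settings, with identical speed and gas flows. Its peak separation Δ in ppm gives T = 409.0 − 36.54Δ − 21.85Δ² (about 180–330 K). Then measure KBr's T1 and its drift-corrected shift, which moves −0.025 ppm/K from a known slow-spinning reference. Near ambient these can disagree by about 10 K, and T1 can inflate the span by half despite matching the heater, flattening your slopes. Use methanol if either confirms its span within 1–2 K. If none agree, quote slopes on every scale. Reports are mixed, so test your own probe.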